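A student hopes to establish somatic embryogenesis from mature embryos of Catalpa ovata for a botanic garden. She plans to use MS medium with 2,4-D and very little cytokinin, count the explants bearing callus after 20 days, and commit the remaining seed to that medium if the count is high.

**1. Why might a high count mislead her?**

Callus can form without lasting. In one seed family of the related C. bungei, mature embryos on such medium produce only brown callus that later dies. Given 1.5–2.0 mg/L benzyladenine (BA) and a little naphthaleneacetic acid (NAA), just over half produce green callus. That warrants a check in her species, although 2,4-D suits many plants.

**2. How should she check?**

Alongside her planned medium, she should test MS with 0.2 mg/L NAA and 1.0, 1.5 or 2.0 mg/L BA. Sixteen-hour days are a sensible guess for lighting. She should record each callus color separately and follow survival through subcultures every three weeks.

**3. What should decide where the remaining seed goes?**

Embryo formation should decide. She can try the C. bungei route, moving green callus to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, then yellow-green callus to MS with 1.5, 0.2 and 0.1 mg/L respectively. She should hold back the seed until one treatment yields embryos.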